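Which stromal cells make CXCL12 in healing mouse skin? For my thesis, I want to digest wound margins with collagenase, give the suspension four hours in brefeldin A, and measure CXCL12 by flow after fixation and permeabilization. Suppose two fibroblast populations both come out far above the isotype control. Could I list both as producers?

Listing both could credit a population with making protein that you have only shown it to carry. Antibody added to permeabilized cells binds surface CXCL12 as well as internal CXCL12. Both are specific binding, so both rise above the isotype, and brefeldin A leaves bound protein in place.

In collagenase-digested B16-F10 melanoma, CD34-high and CD34-low αSMA-low fibroblasts both stain strongly. However, most of the latter's signal is on the surface, and the transcript is enriched in the former. The same effect is unproven in wounds, so begin by checking for it.

1. After the brefeldin A incubation, split each digest into two aliquots.
2. Keep the first cold and intact while staining for CXCL12. Wash away free antibody before any fixation.
3. Fix and permeabilize the second, then stain with the same antibody.
4. Include a background control for each preparation, and gate the same live populations in both.
5. Compare each population's two signals above their respective backgrounds. Look for an intact stain that accounts for most of the permeabilized signal. Treat this comparison as approximate, since processing can alter staining.
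6. Get independent evidence of production by checking Cxcl12 transcript in each population. Use single-cell RNA sequencing, or run qPCR on sorted cells alongside a known producer.

If surface staining sits near background throughout, you can interpret the permeabilized stain in the usual way. A population with mostly surface protein and ample transcript remains a candidate producer, because cells may hold on to their own product. Describe any surface pool as a property of the digested cells, as it could have bound during warm processing.

For a population with mostly external signal and no supporting evidence, write "carries surface-associated CXCL12" in your thesis and leave it off the producer list.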